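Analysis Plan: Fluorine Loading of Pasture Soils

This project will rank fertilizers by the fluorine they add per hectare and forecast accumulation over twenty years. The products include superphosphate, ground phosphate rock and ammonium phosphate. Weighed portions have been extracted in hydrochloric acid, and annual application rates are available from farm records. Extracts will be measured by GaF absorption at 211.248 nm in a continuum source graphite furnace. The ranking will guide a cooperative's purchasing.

The customary approach to refractory minerals is hot vaporization with aqueous calibration, but here it would bias each product differently and could reorder the ranking. Near 1600 °C, calcium can cut recovery by about one fifth, probably by forming CaF, and phosphate's positive spectral error grows. The forecast would accumulate those errors every year.

We will therefore fix vaporization just above the GaF maximum, provisionally at 1300 °C, after scanning standards and extracts between 1000 and 1600 °C. All firings will use excess gallium, palladium–zirconium modifier, sodium acetate and 500 °C pyrolysis. Because evidence at high mineral loads is sparse, we will verify recovery with and without representative calcium and phosphate.

Extracts will be diluted toward 0.1 mg/L fluoride and paired with equally diluted portions containing an extra 0.1 mg/L. Concentration will follow from integrated absorbances as c = c_added × (A_sample − A_blank)/(A_spiked − A_sample). This leaves overlap uncorrected, so persistent phosphate structure will trigger further dilution, blank permitting. A fluoride electrode will provide a cross-check.

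Only then will we convert to mg/kg and multiply by annual application in kg/ha to obtain the extractable fluorine inputs for the forecast.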